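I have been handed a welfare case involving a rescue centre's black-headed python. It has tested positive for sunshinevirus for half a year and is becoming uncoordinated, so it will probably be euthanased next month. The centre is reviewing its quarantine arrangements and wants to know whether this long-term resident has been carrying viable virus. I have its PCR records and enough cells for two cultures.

Above all, I need weekly oral-cloacal swabs while it lives, with portions frozen, so that I can culture whichever has the highest qPCR load. Shedding fluctuates, making a single swab a gamble. I'll clarify the fluid, filter it at 0.45 µm, and use antibacterial and antifungal medium. Pooled liver and kidney from necropsy get the other culture. The signs point to brain, but in long-infected carpet pythons even damaged brain is a poor source. That limited evidence may not transfer to this species, so I'll freeze spare tissues to check.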